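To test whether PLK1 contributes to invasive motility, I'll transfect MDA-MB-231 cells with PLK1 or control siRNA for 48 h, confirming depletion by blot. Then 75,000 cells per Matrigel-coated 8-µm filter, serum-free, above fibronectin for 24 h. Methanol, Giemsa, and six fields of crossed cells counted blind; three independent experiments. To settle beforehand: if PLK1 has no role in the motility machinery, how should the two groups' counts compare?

Let's ask what a filter count assumes. It measures motility when both groups contain equally viable, mostly interphase cells that can attach, spread and crawl. But PLK1 is essential for mitosis, and MDA-MB-231 cells divide roughly daily. After 48 hours of effective depletion, many will be rounded and arrested in prometaphase or entering apoptosis, and we then wait another 24 hours.

Loading 75,000 cells equalises the starting number, but arrested cells can exclude trypan blue while being unable to invade. Controls can also divide during the assay. That adds perhaps up to twofold, as a rough ceiling, and probably much less without serum. Arrest and death are the larger effect, and could remove most of the cells capable of crossing.

We should therefore expect substantially fewer crossed cells with PLK1 siRNA even if PLK1 has no role in the motility machinery. To test that role, we could hold both groups in interphase, for example with thymidine, and inhibit PLK1 briefly while tracking live cells. We should measure apoptosis and mitotic index in parallel, and Eg5 depletion would show how much invasion falls from mitotic arrest alone.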